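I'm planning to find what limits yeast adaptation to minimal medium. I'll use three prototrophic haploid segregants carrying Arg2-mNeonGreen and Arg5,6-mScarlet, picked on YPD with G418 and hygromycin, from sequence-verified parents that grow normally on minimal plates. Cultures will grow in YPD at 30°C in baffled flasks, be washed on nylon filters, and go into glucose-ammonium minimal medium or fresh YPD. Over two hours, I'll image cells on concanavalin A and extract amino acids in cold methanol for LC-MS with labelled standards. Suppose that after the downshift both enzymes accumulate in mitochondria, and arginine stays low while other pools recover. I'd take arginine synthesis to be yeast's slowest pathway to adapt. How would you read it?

A lagging arginine pool after a downshift is biologically plausible. Growth in YPD represses arginine synthesis, so cells need time to build the pathway while translation keeps drawing on the pool. The question is whether anything in this experiment could produce the same pattern artificially.

Losses during filtration or extraction are an unlikely explanation, because the fresh YPD control undergoes the same handling and other pools recover. Labelled standards address ion suppression. Failed mitochondrial import is also unlikely, since both fluorescent signals reach the right compartment. Correct location, however, does not establish activity.

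That distinction matters for this pair. Arg5,6 is cleaved into a kinase and a reductase, and Arg2, the acetylglutamate synthase, depends on association with that kinase for its activity and normal feedback control. The strains therefore carry bulky tags on both an enzyme and the precursor of its partner. A C-terminal mScarlet should end up on the reductase, making a direct clash less likely, but mild effects on processing, abundance or assembly could still add up. Assuming each parent carries one tag, their normal growth shows only that each is tolerated alone. The combination was picked on YPD, where supplied arginine would hide a defect, and all three segregants would share it.

A partly disabled complex would give exactly the proposed result. Arginine would stay low, the shortage would induce more enzyme, and other amino acids would recover as protein synthesis slowed.

The result would therefore show an arginine bottleneck in the double-tagged strains, with a real, though unproven, risk that the tags created it. Before extending the conclusion to yeast generally, put untagged prototrophic siblings through the same downshift and LC-MS time course. If arginine lags equally in them, it can be called the slowest measured pool to recover with reasonable confidence. If it recovers promptly, the tagging is the likely cause.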